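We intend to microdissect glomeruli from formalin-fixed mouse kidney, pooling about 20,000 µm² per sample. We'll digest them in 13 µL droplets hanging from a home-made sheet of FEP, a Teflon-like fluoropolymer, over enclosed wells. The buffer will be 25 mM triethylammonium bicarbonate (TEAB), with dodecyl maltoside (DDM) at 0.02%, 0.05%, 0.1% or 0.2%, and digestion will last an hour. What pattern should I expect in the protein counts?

You are titrating an agent against sticking on a surface that already resists it. Such agents usually give a hump-shaped curve, because small amounts rescue material and large amounts interfere. Where there is little to rescue, the rising side of the hump may be missing altogether.

Your fluoropolymer and small contact area probably leave DDM little adsorption to prevent. I therefore suspect that counts will be best at 0.02% and slope downwards. It would be easy to read that as proof that a little detergent helps, when it might merely be the least damaging dose you tried.

My grounds are empirical. With fixed breast tumour hanging from Teflon chips, the highest counts can come from droplets with no DDM at all, and additions bring them down. The reason has not been identified, and laboratories don't all see the same thing. Your sheet is different and glomeruli are rich in basement membrane, so the prediction needs checking.

Extend the series to zero, using 13 µL of plain 25 mM TEAB, and treat that as the recipe to beat. Prepare at least five matched pools per condition and search each condition on its own. If basement membrane proteins matter to you, compare their actual numbers, since their share can rise while the total falls. Keep DDM only if it improves on plain buffer for the proteins you need.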